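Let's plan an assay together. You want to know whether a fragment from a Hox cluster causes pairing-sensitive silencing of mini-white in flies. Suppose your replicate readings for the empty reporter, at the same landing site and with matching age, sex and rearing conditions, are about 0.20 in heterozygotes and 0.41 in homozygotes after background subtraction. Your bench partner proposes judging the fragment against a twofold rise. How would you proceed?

Ask yourselves when that proposal would mislead you. At some landing sites, a split mini-white with nothing attached makes several times, even about ten times, as much pigment in homozygotes as in heterozygotes. There, a line that merely doubles has fallen far short of its baseline, and you would wrongly call it negative. That is why we divide a test line's heterozygote/homozygote ratio by that of the empty reporter.

Now look at our control. It is at the right site, under the right conditions, and 0.20 over 0.41 is very nearly one half. Your partner is right.

So here are the steps. First, raise heterozygotes and homozygotes of the test line just as you did the controls. Second, collect adults of the same sex and age as those controls, say five days old, and take 30 to 50 heads per extract, keeping the number constant and preparing replicates. Third, read the pigment and subtract background. Fourth, divide the heterozygote value by the homozygote value. Finally, divide by one half, which just means multiplying by two.

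Imagine you get 0.15 for heterozygotes and 0.10 for homozygotes. The ratio is 1.5, and the score is 3. Using the exact control ratio would give about 3.1, and you would draw the same conclusion. A score around 1 means little or no pairing-sensitive silencing, and a higher one like this is read as evidence for it. Write down all four pigment values as well, so that your reader can see whether a change in the heterozygotes is moving the score.

If you move to another landing site, you will measure the empty reporter there too. At this one, the check is already done, so go ahead and use the doubling.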